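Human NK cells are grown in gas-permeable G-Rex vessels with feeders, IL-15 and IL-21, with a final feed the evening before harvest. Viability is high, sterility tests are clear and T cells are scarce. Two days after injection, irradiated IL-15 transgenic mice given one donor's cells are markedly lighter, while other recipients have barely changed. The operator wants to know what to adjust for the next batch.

Extra washes are the usual response, but they leave the cells activated, which is the likely cause. Further T-cell depletion only addresses later graft-versus-host disease.

Two to four days before dosing, wash the culture and reseed it in RPMI with 10% serum, omitting cytokines from then on. Confirm that CD69 falls while viability and CD16 hold. This can prevent the weight loss without evident harm to engraftment. It is not proven for every donor, so check daily weights and plasma human IFN-γ in a few irradiated mice first. Change donors if four days is insufficient.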